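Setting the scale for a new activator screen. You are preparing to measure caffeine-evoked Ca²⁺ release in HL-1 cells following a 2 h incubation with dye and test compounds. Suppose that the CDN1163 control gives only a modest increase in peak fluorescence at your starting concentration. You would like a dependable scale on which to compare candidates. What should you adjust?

The usual first move is to increase CDN1163 until the peak is as large as possible and call that 100%. The peak does grow, but so does the duration. In HL-1 cells loaded with Calcium 6, half-decay moves gradually from a few seconds to the better part of a minute as the dose goes up. The wider window thus comes with a differently shaped signal.

Adjust the analysis instead. Express every baseline-corrected peak as a multiple of the 0.1% DMSO response, and pair it with the time needed to drop halfway from peak to baseline.

To select the control dose, put vehicle and 1, 3, 10 and 50 µM CDN1163 on a single plate. Take 10 s of baseline and follow the caffeine response at 2 s intervals for 3 min. A dose counts as a clean standard only if it lifts the peak with near-vehicle half-decay, so look at the low end first. If none qualifies, choose one that clearly raises the peak, use it as a plate check, and leave the scale anchored to vehicle.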